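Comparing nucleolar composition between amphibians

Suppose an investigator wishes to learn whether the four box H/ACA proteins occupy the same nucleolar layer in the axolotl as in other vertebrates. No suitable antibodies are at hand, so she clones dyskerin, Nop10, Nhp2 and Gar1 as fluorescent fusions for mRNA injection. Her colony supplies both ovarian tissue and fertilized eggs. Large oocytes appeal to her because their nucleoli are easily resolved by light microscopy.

Choose cells that are still building nucleoli for any subunit of a stable, early-assembling core. In a full-grown oocyte, a fusion has to find room in finished structures. Xenopus illustrates the consequence: Gar1 and Nhp2 collect in the dense fibrillar component, while dyskerin and Nop10 enter the nucleus without detectable nucleolar accumulation. In embryos, dyskerin accumulates. Occupied, rarely vacated sites are the probable cause, and the same effect in axolotls could be mistaken for a species difference.

Begin dyskerin in embryos, therefore, and pilot the others in both materials. The frog evidence is sparse and qualitative, includes no exchange rates, and supports the switch to embryos only for dyskerin. The pilot must settle what holds in a salamander.

Express full-length proteins first, with fibrillarin as a positive control. Borrow the frog doses as starting points. One- or two-cell embryos receive 100–500 pg of mRNA, reduced to the least that gives a clear signal. Image after gastrulation, which means about a day in Xenopus but several days in axolotls. Oocytes receive about 1 ng and incubate for one to three days. Nuclei dissected under oil retain soluble fluorescence. Where this conceals nucleoli, dissect into oocyte Ringer's solution and allow 20 minutes for it to escape.

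Quantify unwashed nuclei, using enrichment = (nucleolar intensity − background) / (nucleoplasmic intensity − background). A value around one or lower indicates no enrichment. When an intact nuclear fusion fails in oocytes beside a working control, move it to embryos before changing the tag. Extra mRNA is unlikely to overcome occupied sites.

Mutational analysis comes last, in material where the complete protein localizes. Change partner-binding sites and disordered regions in separate constructs, ensuring that deletions preserve the binding sites. Endogenous protein can hide a deletion's effect. Finally, test whether a poorly enriched mutant can still enter the compartment by joining its red-tagged form to an anti-GFP nanobody and asking whether GFP-fibrillarin draws it in.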